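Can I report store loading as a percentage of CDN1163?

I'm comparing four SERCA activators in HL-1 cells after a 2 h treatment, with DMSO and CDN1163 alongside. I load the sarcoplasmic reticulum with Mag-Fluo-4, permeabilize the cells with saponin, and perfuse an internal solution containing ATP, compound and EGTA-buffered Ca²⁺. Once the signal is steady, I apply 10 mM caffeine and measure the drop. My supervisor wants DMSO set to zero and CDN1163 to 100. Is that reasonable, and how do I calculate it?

Yes, that works for your preparation. The reason to distrust CDN1163 as a standard applies to intact cells read with a cytosolic dye. After a couple of hours' exposure, it can make released Ca²⁺ linger far longer than normal, perhaps by hindering Na⁺/Ca²⁺ exchange at the surface membrane. That exaggerates the transient's area and may add to its height.

Your cells are permeabilized, so the perfusate sets cytosolic Ca²⁺ and surface extrusion no longer controls it. Your dye also reports from inside the store. Slow extrusion cannot enlarge the drop you measure.

For each recording, subtract background and calculate D = (steady fluorescence before caffeine − fluorescence after emptying) / fluorescence after emptying. Then report 100 × (compound D − mean DMSO D) / (mean CDN1163 D − mean DMSO D), with controls from the same day. As with any such scale, the two controls should be well separated relative to their scatter. Average across independent cultures and give the CDN1163 concentration in your legend.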